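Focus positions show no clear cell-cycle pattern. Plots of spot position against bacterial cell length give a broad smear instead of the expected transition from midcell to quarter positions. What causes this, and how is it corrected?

Most often, the plot mixes cells at different replication stages, because length is only a rough proxy for age and fast growth gives overlapping rounds. Grow cells in minimal medium with a poorer carbon source, keeping them exponential for about ten generations.

Before repeating, check the analysis. Plot distance from midcell as a fraction of cell length, and separate cells with one, two or more foci. Inspect about 50 outlines for unsplit sisters or chains, which a membrane stain will resolve, and set the spot threshold using untagged cells. A length-sorted demograph of several hundred cells often reveals the transition.

If it still smears, image a known replisome marker such as DnaN. A second smear calls for time-lapse imaging aligned to birth, while a clean pattern suggests your protein localizes differently or its spots are background. On some setups, unbound fluorescent protein gives faint spots that untagged cells lack, so for a low-copy fusion, check that yours outnumber those from the fluorophore alone under the same promoter.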